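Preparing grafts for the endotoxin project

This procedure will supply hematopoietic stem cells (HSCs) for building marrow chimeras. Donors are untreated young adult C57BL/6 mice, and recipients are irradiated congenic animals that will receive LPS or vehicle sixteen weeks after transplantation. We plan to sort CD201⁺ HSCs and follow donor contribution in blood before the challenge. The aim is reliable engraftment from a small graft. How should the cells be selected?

CD201 gating misleads when marrow is counted four hours after a mouse receives LPS. CD201 is then reduced, so requiring it gives an apparent depletion that the conventional HSC count does not show. Here the donors are untreated, and LPS comes months after selection. It cannot affect the sort, so use CD201 as usual.

1. Collect donor femurs and tibias into cold buffer, recover the marrow and filter it. Keeping cells cold preserves viability, and filtering prevents blocked nozzles.

2. Stain for lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201, and add a viability dye. Dead cells bind antibody nonspecifically and would otherwise contaminate a rare population.

3. Prepare single-stain controls and a control containing everything except the CD201 antibody. These let you correct spillover and place the positive boundary.

4. Select live single cells, followed by Lin⁻ c-Kit⁺ Sca-1⁺ cells and then CD48⁻ CD150⁺ cells. This removes mature cells and most progenitors.

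5. Within that population, select CD201⁺ cells. From unchallenged donors these engraft better, which makes this the key step for a small graft.

6. Note the CD201 requirement in the experimental record. It favours lymphoid-biased HSCs and discards myeloid-biased ones, which matters to anyone interpreting the chimeras' lineage output.

7. Sort into cold collection medium and, if the yield permits, rerun a small portion. This confirms purity before any recipient is committed.

8. Transplant equal numbers into each recipient, with support marrow as specified in the approved animal protocol. Equal grafts make animals comparable, and support cells sustain them while the HSCs establish themselves.

9. Measure donor contribution to myeloid, B and T cells at the scheduled bleeds, because sustained output is the evidence of engraftment. At sixteen weeks, allocate engrafted mice to LPS and vehicle groups with similar chimerism, and proceed with the challenge.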